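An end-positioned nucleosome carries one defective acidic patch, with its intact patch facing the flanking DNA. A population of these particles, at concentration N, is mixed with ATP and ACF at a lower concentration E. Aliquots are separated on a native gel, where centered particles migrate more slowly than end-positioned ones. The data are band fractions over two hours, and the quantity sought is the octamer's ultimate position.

ACF moves the octamer toward its intact patch, so a simplified scheme is start → center → far end, with effective rate constants a and b. The centered fraction is then

C(t) = [a/(a − b)] × [exp(−bt) − exp(−at)].

Because ACF binds as a dimer, at most E/(2N) of the particles carry a pair, which slows both steps. Shortening DNA ahead should make b smaller still. For times well above 1/a but well below 1/b, C stays near one, although its eventual value in this model is zero. An early plateau therefore cannot identify the destination.

Revealing the decline requires increasing bt. Increase t by sampling from minutes through 4, 17, 48 and 90 hours. Increase b in a parallel reaction with excess enzyme, such as 100 nM ACF for 40 nM nucleosomes, sampled from 15 seconds. The timescale is only qualitatively known, so check it for each preparation.

Accept an endpoint when late samples several-fold apart agree with each other and the excess-enzyme reaction, while a no-ATP control stays unchanged. Since both ends migrate alike, locate the octamer by histone-DNA cross-linking.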